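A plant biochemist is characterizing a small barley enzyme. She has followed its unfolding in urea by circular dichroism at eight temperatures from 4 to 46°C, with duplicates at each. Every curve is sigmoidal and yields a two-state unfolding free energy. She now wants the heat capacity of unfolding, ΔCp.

Test the cold values before using them. Apparent ΔG can level off on cooling when it should fall, flattening the fitted curve and making ΔCp too small. Fit the Gibbs-Helmholtz equation without the coldest temperatures, then extrapolate to them. If they sit systematically high, beyond replicate and prediction uncertainty, report them and fit only above that range. ΔCp should rise and then settle as the cutoff increases. Such a plateau is established in one protein, wild-type E. coli RNase H, so keep any cold barley values that follow the curve.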